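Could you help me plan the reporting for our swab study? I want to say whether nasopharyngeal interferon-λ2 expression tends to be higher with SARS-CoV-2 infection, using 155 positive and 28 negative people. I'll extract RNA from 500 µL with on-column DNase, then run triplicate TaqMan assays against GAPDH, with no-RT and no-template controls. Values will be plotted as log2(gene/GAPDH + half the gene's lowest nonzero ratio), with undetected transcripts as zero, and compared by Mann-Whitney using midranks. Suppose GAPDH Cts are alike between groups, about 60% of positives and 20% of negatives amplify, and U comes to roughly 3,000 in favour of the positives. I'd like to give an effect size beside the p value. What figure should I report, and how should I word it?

I have 155 × 28 = 4,340 positive-negative pairs, so a U of 3,000 gives 0.69. Before using that, I want to know whether the handling could have created the difference.

On-column DNase can leave some genomic DNA, which matters for a scarce transcript, but the no-RT wells would expose it. Transport medium, column losses or carried-over inhibitors could turn weak signals into zeros. They would have to act much more strongly on the negatives to produce 60% against 20% detection, and similar GAPDH Cts make that unlikely.

Then I consider the zeros themselves. The added constant and logarithm preserve order, so they leave U alone, although they would make any fold change arbitrary. About 0.4 × 0.8, or 32%, of pairs are tied at zero, and midranks count each as half. The detection rates allow a value between 0.64 and 0.76, so 0.69 fits, provided my wording acknowledges ties.

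I would report a probability of superiority of 0.69, equivalent to a rank-biserial correlation of 0.38, with a bootstrap confidence interval and the tie-corrected p value. My wording would be: "Interferon-λ2 expression relative to GAPDH tended to be higher in SARS-CoV-2-positive participants (Mann-Whitney U ≈ 3,000; probability that a randomly chosen positive participant had a higher value than a randomly chosen negative participant, counting ties as half, 0.69). Transcript was detected in about 60% of 155 positive and 20% of 28 negative participants."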